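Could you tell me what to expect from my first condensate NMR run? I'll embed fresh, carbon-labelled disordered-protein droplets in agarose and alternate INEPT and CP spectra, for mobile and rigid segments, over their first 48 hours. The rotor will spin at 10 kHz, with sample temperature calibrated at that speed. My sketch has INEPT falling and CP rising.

Frictional heating is the usual worry, but your calibration accounts for it.

You are also following an amount through a signal that depends on detectability, which can inflate whatever becomes easier to see. Neanderthal ancestry can look enriched where recombination is rare, probably because its longer segments are more readily spotted. In droplets, INEPT can climb and sharpen despite accumulated solid, even after CP plateaus, probably as the remaining liquid protein tumbles faster. Labs disagree, so anyone following droplets for weeks should check, with separate curves for the two signals.

However, that reversal needs time for faster motion to outweigh the loss of mobile protein. It is expected over weeks and you stop at two days, so it is unlikely to matter unless your protein ages much faster, which narrowing lines would flag.

Keep your sketch and run as planned. CP may be detectable within hours and grow steadily while INEPT slips modestly, but size and timing depend on the protein, and yours may change little in two days. Read the actual rates from each signal's own slope.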